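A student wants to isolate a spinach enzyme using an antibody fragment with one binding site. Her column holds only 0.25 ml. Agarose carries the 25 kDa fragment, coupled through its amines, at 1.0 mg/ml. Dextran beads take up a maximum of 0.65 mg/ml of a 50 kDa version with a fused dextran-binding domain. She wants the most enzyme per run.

How many ligands does each resin carry?

Dividing mg/ml by the whole ligand's kDa and multiplying by 1,000 gives 40 nmol/ml for agarose and 13 for dextran.

Which should bind more enzyme?

Multiply density by targets per ligand. Assuming 0.5 for random coupling and 0.75 for oriented anchoring, agarose binds 20 nmol/ml, about twice the dextran's 10.

Why is orientation a poor guide here?

Its modest gain cannot offset a threefold shortage of ligand. The efficiencies are guesses for this fragment, so she should confirm by overloading a column and measuring unbound and eluted enzyme.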